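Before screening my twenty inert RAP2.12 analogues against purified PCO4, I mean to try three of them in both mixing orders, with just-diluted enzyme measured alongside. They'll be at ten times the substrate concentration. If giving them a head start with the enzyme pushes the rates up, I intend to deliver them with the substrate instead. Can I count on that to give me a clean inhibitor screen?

PCO4 runs several times faster after waiting with an unreactive mimic than after waiting alone, while mimic supplied with substrate gives under a twofold gain or none. That makes switching sensible, but I can't count on it, since order is only the likely cause of the difference. My paired runs will settle that for these three, provided I divide each rate by its own vehicle control.

I need an unrelated peptide at matching concentration to judge any small remaining rise. I also mustn't assume that inhibition lies underneath the enhancement.

The fresh samples, with and without analogue, determine my next move. If pretreated enzyme tops both of them and the held control, I have evidence of real activation. If it only nears them while the held control slumps, protection would suffice, and my holding conditions need repair before anything else.

So I'll fix any loss and repeat the comparison. If the head start still raises rates, I'll try delivery with substrate first and keep a preincubated set for slow binders.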